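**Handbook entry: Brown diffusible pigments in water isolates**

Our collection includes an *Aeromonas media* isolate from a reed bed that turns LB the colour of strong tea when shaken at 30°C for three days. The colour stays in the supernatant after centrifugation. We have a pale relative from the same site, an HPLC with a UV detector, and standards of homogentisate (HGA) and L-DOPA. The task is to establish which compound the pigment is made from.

Collect the sample when the broth first shows a tint. The darkest flask looks most promising, but it may contain no detectable HGA.

1. **Find the onset in a pilot culture.** Watch by eye or read filtered supernatant at 400 nm. Onset depends on your conditions, so a borrowed harvest time is unreliable.
2. **Sample at first colour, without delay.** If possible, also sample on either side at intervals of 12 h or less. Free HGA can be scarce half a day before or after onset. It probably oxidizes quickly, while its products go on polymerizing and darkening the broth. Sample the pale relative alongside.
3. **Spin at 16,000 × g for 10 min.** This removes the cells.
4. **Add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store at −20°C.** Acid and cold slow oxidation, although they cannot recover HGA already lost.
5. **Dilute threefold in 10 mM acetic acid and filter at 0.45 µm.** Filtering protects the column.
6. **Inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm).** Elute at 1 mL/min with 90% 10 mM acetic acid and 10% methanol. Monitor 290 nm for HGA and 260–280 nm for L-DOPA. Expect HGA near 8.7 min, but trust your own standard.
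7. **Confirm peaks by spiking or negative-ion electrospray MS.** Retention time alone can mislead. Look for m/z 167 for HGA and 196 for L-DOPA.
8. **Link the compound to the colour.** Unpigmented *Aeromonas* can also contain L-DOPA, so its presence does not establish DOPA-melanin. The strongest evidence for pyomelanin is that deleting *hppD* removes both HGA and colour and that complementation restores both.

If a brown sample lacks HGA, repeat earlier before excluding pyomelanin. This timing rests on few strains, so run a time course for any new organism or medium.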